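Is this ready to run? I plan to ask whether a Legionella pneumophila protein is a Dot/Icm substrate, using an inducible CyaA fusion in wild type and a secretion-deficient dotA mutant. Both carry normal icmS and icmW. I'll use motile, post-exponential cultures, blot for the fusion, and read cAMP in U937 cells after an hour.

You are interpreting a mutant's lost signal, which can mislead when shared machinery lets one change disable a second function. A mutation meant to separate BRAF kinase pairs, for instance, also weakens binding of some drugs, exaggerating their reliance on pairing.

In your assay, the known version of this requires a missing adaptor. Cells without IcmS degrade the coupling protein DotL on entering stationary phase, so a general export failure passes for adaptor dependence unless they are harvested earlier.

Your strains both keep IcmS, and shutting down all Dot/Icm export is exactly what your mutant is for. Go ahead with post-exponential cultures, and read cAMP well above the dotA background as evidence of translocation.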